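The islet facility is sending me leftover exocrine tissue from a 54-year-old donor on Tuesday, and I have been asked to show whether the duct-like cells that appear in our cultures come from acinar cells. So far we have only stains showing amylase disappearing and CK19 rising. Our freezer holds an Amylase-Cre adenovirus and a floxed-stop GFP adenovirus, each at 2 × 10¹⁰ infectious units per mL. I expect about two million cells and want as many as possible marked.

My first instinct is a night with virus in the incubator. But Cre depends on the amylase promoter, which starts fading at 37°C while the vectors are still being delivered. I should transduce overnight at 4°C, where the cells stay acinar and adenovirus still works. I won't shorten that, since three cold hours can be worse than three warm ones.

On Tuesday I'll wash the fresh clusters twice in PBS and suspend them in cold, serum-free Advanced RPMI with antibiotics. For a multiplicity of 100, I need 100 × 2,000,000 ÷ (2 × 10¹⁰) mL, or 10 µL, of each stock. After their night in the refrigerator, I'll wash the cells and culture them at 37°C with 5% fetal bovine serum, feeding every other day.

Hardly any GFP is made in the cold, so I'll count after five warm days, hoping for roughly three cells in ten. The evidence is limited, so one portion gets warm overnight transduction for comparison. I'll also include reporter alone for leakiness and check acinar specificity early, before amylase disappears.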